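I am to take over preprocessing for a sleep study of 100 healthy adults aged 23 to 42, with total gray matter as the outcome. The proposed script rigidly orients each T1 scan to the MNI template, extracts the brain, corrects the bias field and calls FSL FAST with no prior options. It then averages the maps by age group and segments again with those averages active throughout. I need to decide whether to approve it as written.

The mention of MNI deserves a moment's thought. When FAST is initialized with MNI tissue priors, its gray and white matter agree less well with manual labels than when it has no priors. Cohort averages made from those segmentations keep part of the error. If that were happening here, I would need to replace the first pass.

But this script uses the template only to rotate and translate each head. A rigid transform carries no tissue probabilities, and the first FAST call receives none. The second call sees only our own averages. The MNI priors therefore have no route into either pass, and changing the alignment target would remove no seeding error.

That leaves the ordinary run to organize.

1. I will orient the scans with six degrees of freedom, extract the brains and correct the bias field, looking over the results for clipped cortex.
2. I will use two age groups, 23 to 32 and 33 to 42. Five-year groups would do about as well.
3. I will run the first FAST pass as scripted and save its partial volume maps.
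4. For each group, I will scale pure gray matter to a mean of 100 and average the rigidly aligned scans. I will refine that image through rounds of ANTS registration and averaging, at 50×0×0, 50×50×0 and finally 50×50×50 iterations, stopping when the root mean square change between templates flattens.
5. I will carry the tissue maps through the final warps and average them.
6. I will register each group's priors to its members and resegment, with the maps under `-A`, the transform under `-a` and `-P` switched on.

The second pass is worth running because our outcome is gray matter, the tissue for which it improves on prior-free FAST. I will approve the script and leave MNI as the orientation target.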